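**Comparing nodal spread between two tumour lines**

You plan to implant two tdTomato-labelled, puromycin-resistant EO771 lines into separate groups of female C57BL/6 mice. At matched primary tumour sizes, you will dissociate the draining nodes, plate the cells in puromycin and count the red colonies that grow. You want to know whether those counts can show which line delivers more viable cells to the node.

Red signal misleads when node fluorescence itself is taken as tumour burden. In this model, follicular dendritic cells accumulate tdTomato regardless of how readily the tumour spreads, and their lack of CD45 means that a CD45-negative gate cannot be relied on to remove them.

Your readout, however, requires growth under selection. Transferred protein and debris cannot found a drug-resistant colony, so staining for dendritic networks is unnecessary. Process all nodes alike, plate the same fraction of each, and compare colonies per node as planned.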